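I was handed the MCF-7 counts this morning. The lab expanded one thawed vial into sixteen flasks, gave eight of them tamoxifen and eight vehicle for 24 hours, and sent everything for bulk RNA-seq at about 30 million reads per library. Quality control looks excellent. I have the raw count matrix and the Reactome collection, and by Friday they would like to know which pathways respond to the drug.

Eight per group would normally send me to GSEA with phenotype permutation. But flasks from one vial may be nearly identical, so I need to know their dispersion before I choose.

GSEA scores genes by signal-to-noise, SNR = (μ1 − μ2)/(σ1 + σ2), and counts have variance μ + αμ². When the dispersion α is tiny, the same fold change scores higher as counts rise, until the mean is well past 1/α. A few abundant responders can then carry a pathway. Shuffling labels removes their extreme scores from the null, so a pathway with no excess of responders looks enriched. More flasks would not cure that.

Here is my plan.

1. I will estimate dispersions from the raw counts with edgeR. Values around 0.01 or lower mean serious risk.
2. I will compute SNR from median-of-ratios normalized counts, sort genes by mean count, and draw one boxplot per 1,000 genes. Widening below a few tens of reads is normal, but continued widening means bias. This plot decides any intermediate case.
3. If I see bias, I will give preranked GSEA every expressed gene, ordered by signed SNR, with gene-set permutation. I will select the classic, unweighted statistic so that only ranks count.
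4. If the spread is flat and most dispersions exceed 0.1, I will keep phenotype permutation.
5. I will check whether each hit rests on a few high-count leading-edge genes. I will also run size-matched random sets, almost none of which should reach FDR < 0.05.

Gene-set permutation overstates significance for correlated genes, and my random sets will not expose that. Since it is unsettled which approach controls errors better overall, I will cross-check Friday's main pathways with camera, which allows for correlation.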